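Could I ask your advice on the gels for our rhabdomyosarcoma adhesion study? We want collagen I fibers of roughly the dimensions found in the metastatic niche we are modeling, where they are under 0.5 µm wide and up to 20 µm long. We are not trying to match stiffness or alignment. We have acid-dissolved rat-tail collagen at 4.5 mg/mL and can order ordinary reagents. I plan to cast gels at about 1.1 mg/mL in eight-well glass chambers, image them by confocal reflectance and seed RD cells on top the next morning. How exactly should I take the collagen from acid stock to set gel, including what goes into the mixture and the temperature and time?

Collagen stays dissolved while it is cold and acidic, and assembles into fibers once it is neutral, salted and warm. Fast assembly starts many fibers at once, so each ends up thin and short. Slow assembly starts fewer, which grow into long, thick bundles. Setting temperature therefore deserves a thought before we accept the customary 37 °C.

Could that temperature give you the wrong fibers? Your gel is dilute, which favors longer fibers, and a cold mixture spends some time warming. However, a small volume on thin glass warms within minutes, and rat-tail collagen then generally forms fine fibers several micrometers long. Both of your dimensions are upper limits, so setting it cooler would only push you toward exceeding them.

Acidity also changes assembly. I am assuming your stock is in the usual 20 mM acetic acid, so the final pH matters more than the exact volume of base. Phosphate-buffered saline (PBS) holds that pH in air but drifts acidic under CO2, which decides where the gel should set.

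The gel will be soft, but you are not matching stiffness, and it should support cells on top. Waiting overnight is harmless if it stays warm and covered. Reflectance blurs the thinnest fibers to a few tenths of a micrometer, but this overstates width, so it will not conceal thick bundles.

Per milliliter, mix sterile ingredients on ice: 600 µL water, 100 µL 10× PBS, about 56 µL 0.1 M NaOH, then 244 µL collagen. Check the pH and adjust to 7.2–7.4. Promptly dispense 200 µL per well and set for 60 minutes at 37 °C, humidified, without CO2. Cover with warm medium, image, and keep overnight in your culture incubator. I am fairly confident this will meet your dimensions.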